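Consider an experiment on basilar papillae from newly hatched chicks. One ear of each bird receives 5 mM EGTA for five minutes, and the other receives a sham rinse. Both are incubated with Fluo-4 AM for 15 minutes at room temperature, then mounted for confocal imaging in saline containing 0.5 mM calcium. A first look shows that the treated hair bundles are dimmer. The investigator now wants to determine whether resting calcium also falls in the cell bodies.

The result depends chiefly on where the cell body is sampled, and the right place is its lower half. The bright cytoplasm under the cuticular plate is packed with mitochondria and endocytic vesicles, which appear to retain dye. Their fluorescence outlasts the loss of tip links, and short, unheated loading does not fully prevent it. A region that includes them gives a treated/control ratio of f + (1 − f)r, where f is the trapped share of control signal and r is the cytosolic ratio. A purely apical region may show no decrease.

The base does respond, probably because closing the transduction channels hyperpolarizes the cell and shuts voltage-gated calcium channels there.

1. Collect stacks spanning the entire cell, with matched settings for both ears. Check bundle and soma exposures separately, since somata saturate easily.
2. Reslice the stacks along the cells' long axes.
3. Plot bundle-to-base intensity for several cells from each condition, and mark the depth reached by the puncta.
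4. Reject very bright, extruding cells and cells with splayed bundles. Dimness is no guide to damage, because treatment also causes it.
5. Place a box from halfway down the soma to just inside the basal pole. If puncta extend into it, lower the top edge by one rule for all groups.
6. Record integrated density for equal boxes, or mean intensity for unequal ones. Measure bundles separately.
7. Divide by the matched control mean.

Expect the basal signal to fall by about half, with considerable scatter between cells. Blocking transduction with 100 µM tubocurarine provides an independent check. If only the bundles dim, inspect the boxes for puncta before declaring soma calcium unchanged.

These ratios are not calcium concentrations, and trapping is inferred from the signal's appearance and persistence. Repeat the profiles whenever the species, dye or loading changes.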